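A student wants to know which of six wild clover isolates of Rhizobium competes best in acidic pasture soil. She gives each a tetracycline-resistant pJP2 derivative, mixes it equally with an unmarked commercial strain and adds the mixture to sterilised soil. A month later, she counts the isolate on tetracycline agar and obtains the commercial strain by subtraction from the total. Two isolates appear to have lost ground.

**Are those two poor competitors?**

She cannot tell yet. Despite its RK2 par genes, pJP2 is readily lost by some wild isolates, perhaps a quarter on limited evidence. Her subtraction credits their plasmid-free cells to the commercial strain.

**Which control is missing?**

She should keep each isolate alone in antibiotic-free soil for the month, plate nonselectively and patch at least 100 colonies onto tetracycline. The fraction growing measures retention.

**What if retention is incomplete?**

She should identify sensitive colonies from the mixtures by strain-specific PCR and recount. Patching cannot distinguish plasmid-free cells from competitors.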